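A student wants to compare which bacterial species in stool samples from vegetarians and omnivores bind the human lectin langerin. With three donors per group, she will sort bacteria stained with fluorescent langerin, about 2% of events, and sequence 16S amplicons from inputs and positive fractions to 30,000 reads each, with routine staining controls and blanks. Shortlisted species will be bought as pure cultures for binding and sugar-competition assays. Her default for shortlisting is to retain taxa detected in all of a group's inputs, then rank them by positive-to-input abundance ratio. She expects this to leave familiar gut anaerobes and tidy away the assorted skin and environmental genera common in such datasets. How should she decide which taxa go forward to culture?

Her filter has some logic, because a sorted fraction contains little DNA and is vulnerable to reagent contaminants that barely register in stool. Requiring presence in the inputs would remove many of those. But let's see what it does to a real binder.

The positive gate holds 2% of events, so a species whose cells all bind can be enriched about fiftyfold. Suppose it makes up one cell in 30,000 in the input. She expects one input read, against about fifty in the positive fraction. Sampling alone gives it a 63% chance of appearing in each input, and only a 25% chance of appearing in all three. So she would lose three quarters of such perfect binders even if every donor carried them. Meanwhile, an abundant anaerobe that barely binds passes easily. The input is simply too shallow to vouch for everything the sort can find.

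Could she afford that loss if the casualties were mostly skin and environmental genera? I don't think so. Organisms from food, mouth and skin do reach stool in small numbers, and langerin recognises surface sugars wherever their owner usually lives. Food-borne species could even be where the diets differ. Some will be contaminants, but her blanks are better evidence of that than their names are.

Then there's the ranking. Zero input reads gives an infinite ratio, and one read versus two halves it, so raw ratios would reward noise. A lower confidence bound on enrichment handles both, putting fifty reads against zero well above three against zero. Contaminants could score highly too, so the comparison with blanks has to come first.

I'd have her drop the input requirement and keep taxa that are well represented in the positive fractions of at least two donors in a group, clearly above the blanks. She should rank those by the lower bound on enrichment, retaining input zeros, and buy the leaders whatever their usual habitat. Her binding and sugar-competition assays can then settle which are real.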